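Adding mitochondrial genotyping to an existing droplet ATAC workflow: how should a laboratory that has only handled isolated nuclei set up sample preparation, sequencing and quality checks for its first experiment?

Switch to fixed, permeabilized whole cells, because isolating nuclei discards mitochondria. Start above 90% viability. On 10x, follow the mtscATAC-seq protocol: fix in 1% formaldehyde for ten minutes at room temperature, quench with 0.125 M glycine and wash. Permeabilize with 0.1% NP-40 for about three minutes on ice, omitting Tween and digitonin, then wash and tagment as usual.

On DNBelab C4, formaldehyde can give low mitochondrial yields, possibly because crosslinks hinder PCR. There, fix in cold absolute methanol for ten minutes on ice, wash in PBS and permeabilize for ten minutes, checking yield in your pilot.

Pilot two mixed cell lines to measure cross-contamination, alongside your usual nuclei. Sequence about 50,000 read pairs per cell, ideally with 100-base reads. Align to a reference with nuclear copies of mitochondrial DNA masked, then run mgatk.

Look for at least 20× mitochondrial coverage, variants supported on both strands and TSS enrichment near your control's. If mitochondrial reads fall well below 20%, try shorter lysis before buying more sequencing.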